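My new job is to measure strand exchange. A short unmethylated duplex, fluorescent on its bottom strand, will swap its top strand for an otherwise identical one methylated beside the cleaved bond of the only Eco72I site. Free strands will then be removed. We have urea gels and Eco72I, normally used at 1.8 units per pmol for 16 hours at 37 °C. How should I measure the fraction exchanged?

I could digest and count whatever survives as product. But then I'd be asking one chemical mark to give a perfect zero, without having checked. Suppressed processes commonly carry on at some level, and many hours can turn that into a large signal. Plant cells with a hormone-inducible luciferase plasmid express it unprompted, and after an overnight rest the background conceals most of the induction, probably through accumulated enzyme.

My supposedly silent species is the product, which is methylated on only one strand. Every product molecule cut would be scored as starting material, so a finished exchange could look stalled.

And Eco72I does cut such DNA, though I can't say why. Our usual digest cleaves roughly half, even with the methyl group next to the bond. Moving the mark to the other strand won't cure it, since strong protection takes both. So I'll anneal all four methylation states, confirm that the unmethylated duplex disappears and the fully methylated one survives, and measure the cut fraction h for the top-methylated duplex with my label. My samples hold only starting material and product, so for a cut fraction C, I'll calculate exchange as (1 − C)/(1 − h).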